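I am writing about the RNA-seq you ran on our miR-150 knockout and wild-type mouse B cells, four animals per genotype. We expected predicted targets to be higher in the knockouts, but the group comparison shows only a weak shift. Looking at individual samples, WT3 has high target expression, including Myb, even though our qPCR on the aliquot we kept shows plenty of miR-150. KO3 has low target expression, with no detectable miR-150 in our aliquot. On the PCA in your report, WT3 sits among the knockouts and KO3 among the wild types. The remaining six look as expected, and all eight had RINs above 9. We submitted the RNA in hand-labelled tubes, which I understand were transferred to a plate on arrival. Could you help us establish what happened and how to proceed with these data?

The likeliest explanation is that WT3 and KO3 were swapped. Each looks like the opposite genotype while your retained aliquots match their labels, and a reciprocal swap in groups of four would roughly halve the apparent effect. It could have happened during tube labelling, our plate transfer or sample sheet entry, and these results don't tell us which.

I'd proceed in this order:

1. Check identity in the existing reads. We should inspect the Mir150 locus in all eight for reads within the deleted region, across the deletion junction or from any inserted cassette. Coverage may be thin, as standard RNA-seq captures only the primary transcript. Xist and Y-linked genes will help if the two mice differ in sex, as may strain variants flanking the knockout allele. Please send the allele details and each animal's sex and background.

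2. Trace the handling. We should compare your submission list with any original tubes, the plate map and the index assignments. Please include your measured concentrations, since matching them against intake QC can show when an exchange occurred.

3. Test the material if doubt remains. Running your miR-150 qPCR on any RNA left in the submitted tubes and plate wells would be the most direct test. Correct tubes with reversed wells would implicate the transfer, both reversed would point to labelling, and both correct would point to library preparation or later.

If independent evidence confirms the swap, the two samples can be relabelled and the full analysis rerun, with the correction documented in your methods. No resequencing would be needed. I wouldn't relabel on the PCA or Myb alone, because that uses the result you are testing to assign the groups.

If identity stays unresolved, the best option is to sequence your two retained aliquots, alongside one undisputed sample of each genotype to check for batch effects. Meanwhile, the other six give you a usable provisional comparison. Expect a clearer but still modest shift, best seen by plotting cumulative fold changes for predicted targets against genes without sites.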